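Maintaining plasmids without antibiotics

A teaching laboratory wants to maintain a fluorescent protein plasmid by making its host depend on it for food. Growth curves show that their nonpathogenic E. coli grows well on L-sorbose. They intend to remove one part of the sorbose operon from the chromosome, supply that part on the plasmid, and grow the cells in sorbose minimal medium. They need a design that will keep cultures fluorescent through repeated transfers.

The sorbose importer belongs to the phosphotransferase family, whose members often accept one another's sugars. A host lacking the membrane components SorAM may still grow on sorbose, probably by using another importer. Cells that lost the plasmid would then keep multiplying, and fluorescence could fade.

The better gene to move is sorE, which encodes sorbose-1-phosphate reductase and acts after uptake. Delete it in frame. The following enzyme, SorD, is a weaker choice because it has a counterpart in sorbitol metabolism.

These expectations rest on little strain coverage, so test the host. Incubate washed, plasmid-free cells with sorbose as sole carbon source for about 72 hours, including parent and no-carbon controls. They should fail to grow, although glucose should support them normally and the plasmid should restore sorbose growth.

Measure sensitivity separately by dividing the empty host's growth-curve area in sorbose broth by that in plain broth. A ratio below one, beyond replicate variation, shows inhibition, plausibly from sugar phosphate. Try lower concentrations if purely nutritional selection is wanted. If inhibition remains, describe the plasmid's advantage as both providing food and relieving sensitivity.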